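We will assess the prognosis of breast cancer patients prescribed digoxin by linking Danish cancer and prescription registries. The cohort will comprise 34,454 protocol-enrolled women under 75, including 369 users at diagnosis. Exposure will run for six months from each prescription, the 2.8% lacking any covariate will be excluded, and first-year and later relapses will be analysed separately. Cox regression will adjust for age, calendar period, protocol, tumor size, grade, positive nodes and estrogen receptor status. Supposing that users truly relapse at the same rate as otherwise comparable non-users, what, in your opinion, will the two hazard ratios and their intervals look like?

Once swallowed, digoxin distributes into tissues over hours and leaves with a half-life of roughly two days, longer with poor kidney function. A residual tumor cell therefore sees fairly steady exposure during daily dosing and little within a couple of weeks of stopping. The six-month window can count some drug-free time as exposed, but treatment is usually chronic, and mislabelling time between two states with equal relapse rates leaves the ratio at one.

That cell must also grow into a detected relapse while its host is alive. Digoxin users die more often of cardiac causes, but with censoring at death, Cox regression compares relapse rates among women still at risk. These deaths mainly cost precision.

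Excluding incomplete records could introduce bias if missingness depended jointly on digoxin use and relapse, beyond the adjusted covariates. However, 2.8% amounts to about 965 women, including about ten users if losses are proportional. Even at twice that rate, the omitted users would need a very unusual relapse experience to shift the estimate appreciably against its sampling error. Nothing here suggests that.

Precision depends on relapses among the roughly 360 remaining users, despite the large cohort. Assuming a rough first-year risk of 3%, about eleven would relapse, giving a standard error near 0.3 for the log hazard ratio. Later follow-up, including women who start digoxin after diagnosis, might supply 40 to 70 exposed relapses and a standard error of 0.12 to 0.16.

Both hazard ratios should therefore be compatible with 1, with the first-year estimate much less precise. If centred on 1, the 95% intervals would be roughly 0.55 to 1.8 for the first year and 0.75 to 1.3 thereafter. A first-year estimate of 0.7 or 1.4 would be unremarkable, while the later estimate will probably fall between about 0.8 and 1.2.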